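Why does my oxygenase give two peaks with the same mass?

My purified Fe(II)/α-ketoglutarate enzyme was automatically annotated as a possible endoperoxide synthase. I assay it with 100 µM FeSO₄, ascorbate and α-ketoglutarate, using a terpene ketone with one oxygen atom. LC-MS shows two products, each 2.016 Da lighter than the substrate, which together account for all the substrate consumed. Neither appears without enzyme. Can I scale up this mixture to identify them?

Pairs like this commonly arise when an enzyme removes two hydrogens at alternative positions or forms both geometries of a double bond. Equal-mass peaks can also appear when free Fe(II) rearranges an endoperoxide, which is why suspected peroxide products call for starting without added iron. Your products have lost hydrogen and still contain just one oxygen, so neither can be an endoperoxide or its isomer. They also account for all the conversion. Keep your usual iron concentration, scale up, separate the two compounds and assign each by NMR.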